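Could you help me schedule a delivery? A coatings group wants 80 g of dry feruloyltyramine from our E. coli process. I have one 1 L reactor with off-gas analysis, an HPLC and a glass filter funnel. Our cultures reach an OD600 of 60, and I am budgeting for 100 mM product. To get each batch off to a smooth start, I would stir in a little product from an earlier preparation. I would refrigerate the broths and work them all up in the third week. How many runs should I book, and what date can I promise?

At 100 mM, a litre holds about 31 g, so book three runs and a spare. That count depends on being able to filter the broth, which calls for two changes.

First, leave out the old product. Seeding normally gives larger crystals, but here either pure or crude seed can leave a broth that clogs the filter. It removes the spike in dissolved product without raising the titer or preventing the initial fall in respiration. Second, filter each batch on harvest day, because more than two days at 4 °C makes filtration much worse.

Run each batch as follows.

1. Use defined salts medium at pH 7. After enzyme expression, feed ferulic acid at about 5 mM/h with 10% excess tyramine at 22–28 °C. Your target needs at least 20 hours of feeding.
2. Let dissolved product climb to roughly 1.5–2 mM. It will nucleate by itself and settle near 0.2 mM.
3. Expect the carbon transfer rate to fall by about half and recover within five hours. If it stays low while substrate accumulates, use a slower feed early in the run, or harvest if it is late.
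4. Assay the supernatant, and assay whole broth after dissolving its solids in pH 11 buffer. Total minus dissolved product gives the precipitate.
5. Vacuum-filter the fresh broth through 16–40 µm sintered glass, which passes the cells.
6. Wash once or twice with 30–50 mL of 2% HCl and dry. Check filtrate loss and purity by mass as well as by peak area.

Promise a date once the first cake is weighed. Divide 80 g by its dry mass times its purity, and round up to confirm the number of runs.

The evidence against seeding is limited and qualitative. If unseeded batches fail, you could try a smaller dose, judging filtration time and recovery against an unseeded control.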